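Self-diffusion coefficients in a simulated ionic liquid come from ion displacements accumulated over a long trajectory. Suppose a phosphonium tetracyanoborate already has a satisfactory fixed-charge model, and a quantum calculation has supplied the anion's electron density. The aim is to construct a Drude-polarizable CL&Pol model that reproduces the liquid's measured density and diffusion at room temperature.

Displacements follow from forces, and each polarizable atom acquires a dipole μ = αE, with energy −αE²/2. Charge errors therefore alter induced attractions as well as direct ones.

CHELPG fits the exterior potential, which constrains buried boron and carbon weakly. Polarization may amplify the resulting field errors. This explanation is unproven, but the practical risk is anion aggregation and diffusion some four to seven times too slow.

To avoid the fit, divide the density itself:

1. Define weights from free-atom densities, w_A = ρ_A⁰/Σρ⁰.
2. Integrate to obtain q_A = Z_A − ∫w_A ρ dr, where Z_A is the nuclear charge.
3. Replace each atomic dipole with nearby corrections that sum to zero and reproduce it.

These are atomic dipole moment corrected Hirshfeld charges, available in Multiwfn. Average equivalent atoms, preserve −1 overall, and split each value between core and Drude.

Cohesion also depends on Lennard-Jones wells. Scale only cation–anion depths, since weakening the others leaves the liquid too light and far too mobile. Generality is not established, so test density, diffusion and anion–anion structure.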